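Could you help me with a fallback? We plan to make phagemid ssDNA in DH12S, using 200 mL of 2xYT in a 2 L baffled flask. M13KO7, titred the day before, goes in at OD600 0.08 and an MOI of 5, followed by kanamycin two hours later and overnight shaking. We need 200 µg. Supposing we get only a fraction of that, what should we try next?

Most people would blame a decayed helper stock, but yours will have a fresh titre.

I would look instead at how few cells you treat, and how much you leave to their descendants. Growth multiplies output only if daughters keep producing. If the activity fades with division, a culture can become dense while its output stays tied to the starting population.

At 0.08, you infect about an eighth as many cells as the same flask holds at 0.6. Your harvest could be several times smaller, and you might discard perfectly good helper. Fading is an unproven explanation, but with DH12S and M13KO7, yield can track the number of cells initially infected.

So next, grow the full 200 mL to OD600 0.6 and add about 3 × 10¹¹ pfu, an MOI of 3. More helper adds nothing once nearly every cell is infected. Allow 30 minutes standing and 90 shaking, add kanamycin to 75 µg/mL, and shake overnight. Don't dilute, as that can abolish the yield. Results differ between labs, so run your original timing alongside at the same MOI, and compare digested particles from 1 mL of each on a gel.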